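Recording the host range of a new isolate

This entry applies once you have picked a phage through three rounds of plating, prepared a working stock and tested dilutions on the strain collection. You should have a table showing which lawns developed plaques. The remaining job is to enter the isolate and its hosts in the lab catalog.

1. File the table under the stock's name, because three rounds can leave unrelated phages together, pooling their hosts.
2. Sequence that stock and assemble de novo. Read through all well-covered contigs, since any could be another phage.
3. Measure many intact particles by electron microscopy. Plot the sizes, because averages hide separate groups.
4. Given two genomes and tails differing beyond scatter, pair them provisionally by tape measure gene length, which scales roughly with tail length.
5. Credit hosts to one phage only after these checks support purity. Otherwise, separate, verify and retest.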